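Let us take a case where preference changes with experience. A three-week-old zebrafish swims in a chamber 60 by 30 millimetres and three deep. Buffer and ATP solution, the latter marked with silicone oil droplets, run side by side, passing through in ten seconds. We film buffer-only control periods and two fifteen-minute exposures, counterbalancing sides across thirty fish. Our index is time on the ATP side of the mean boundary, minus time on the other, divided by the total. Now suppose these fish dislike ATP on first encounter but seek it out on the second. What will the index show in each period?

We score against the mean boundary, although a swimming fish stirs the real one and can briefly meet ATP on the buffer side. However, the flow restores the streams within about ten seconds, against an exposure of nine hundred, and the errors mostly arise near the midline. They may blur the index slightly, but should not reverse its sign. We therefore expect an index near zero in buffer periods, negative in the first exposure and positive in the second. If, for illustration, fish spent 30% and then 70% of their time in ATP, we would get −0.4 and +0.4. We report the exposures separately, since averaging would hide the reversal.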